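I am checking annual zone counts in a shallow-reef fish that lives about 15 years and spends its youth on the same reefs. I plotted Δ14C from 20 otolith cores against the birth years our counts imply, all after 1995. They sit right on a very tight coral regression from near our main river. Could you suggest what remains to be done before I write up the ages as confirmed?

That agreement could conceal undercounting. Corals can read higher than neighbouring fish, river or no river, and a tight regression says nothing about this. Correctly aged fish would plot below a high coral.

First, measure 25 to 30 edges from archived regional adult otoliths with capture dates spanning three decades. Next, fit Δ14C against each edge's formation midpoint. Finally, subtract that line from the coral's over shared years and divide by the annual decline. A positive answer approximates how many years your counts are missing. Judge your cores against the edge line before publishing.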